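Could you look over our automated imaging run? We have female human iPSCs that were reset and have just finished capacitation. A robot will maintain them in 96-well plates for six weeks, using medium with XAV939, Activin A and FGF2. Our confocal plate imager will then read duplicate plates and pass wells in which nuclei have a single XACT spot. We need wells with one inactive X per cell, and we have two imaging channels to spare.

Keeping the Wnt inhibitor going is the natural choice, but that medium does not protect the inactive X, and six weeks could cost you most of your XIST. Load the robot with E8, which slows this erosion.

Change the image rule too, because XACT can linger on a freshly silenced X and you would discard good wells. Assign your spare channels to XIST and H3K27me3, and flag nuclei lacking both domains. Support for the medium choice is limited, so compare a few wells of each at baseline, three weeks and harvest.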